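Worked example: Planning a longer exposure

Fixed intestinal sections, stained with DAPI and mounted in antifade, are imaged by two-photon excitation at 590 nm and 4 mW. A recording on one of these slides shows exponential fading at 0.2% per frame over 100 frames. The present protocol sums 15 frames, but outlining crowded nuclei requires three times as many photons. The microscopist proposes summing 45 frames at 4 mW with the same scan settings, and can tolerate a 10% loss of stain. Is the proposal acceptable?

A fading curve arises because each scan destroys a small fraction of the dye that remains. Under constant illumination, a constant fractional loss gives an exponential decline with a rate k per frame. The photons in a summed image are the contributions of all its frames added together.

Prediction becomes harder when laser power changes. A power ratio r alters the fading rate by r^b and the bleaching at equal counts by r^(b−s), where b and s are the bleaching and signal exponents. Assuming that b is 3 can then mislead badly, since limited evidence puts it above 1 but no higher than 2 for fixed, mounted DAPI near this wavelength. Such a change calls for measurements at several powers.

Here both protocols use 4 mW. The ratio r is 1, so the exponents have no effect, whatever their values. The rate was also measured on the actual preparation, over more frames than the proposal requires. The ordinary calculation is therefore correct, and no power series is needed.

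First, express the measured rate as k = 0.002 per frame.

Second, calculate the fraction lost after N frames as 1 − exp(−kN). Fifteen frames lose about 3%, and 45 frames lose about 8.6%, which is within the allowance.

Third, check the photon gain. Accumulated signal is proportional to the same expression, so the gain is the ratio of the two losses, about 2.9. It falls slightly short of three because the later frames are dimmer. Using 47 frames makes up the difference at a loss of about 9%.

Fourth, allow about three times the scanning time, and keep focusing exposures brief, since they draw on the same allowance.

Finally, inspect the first finished image to confirm that neighbouring nuclei can be separated. The microscopist can then proceed with the longer acquisition as planned.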